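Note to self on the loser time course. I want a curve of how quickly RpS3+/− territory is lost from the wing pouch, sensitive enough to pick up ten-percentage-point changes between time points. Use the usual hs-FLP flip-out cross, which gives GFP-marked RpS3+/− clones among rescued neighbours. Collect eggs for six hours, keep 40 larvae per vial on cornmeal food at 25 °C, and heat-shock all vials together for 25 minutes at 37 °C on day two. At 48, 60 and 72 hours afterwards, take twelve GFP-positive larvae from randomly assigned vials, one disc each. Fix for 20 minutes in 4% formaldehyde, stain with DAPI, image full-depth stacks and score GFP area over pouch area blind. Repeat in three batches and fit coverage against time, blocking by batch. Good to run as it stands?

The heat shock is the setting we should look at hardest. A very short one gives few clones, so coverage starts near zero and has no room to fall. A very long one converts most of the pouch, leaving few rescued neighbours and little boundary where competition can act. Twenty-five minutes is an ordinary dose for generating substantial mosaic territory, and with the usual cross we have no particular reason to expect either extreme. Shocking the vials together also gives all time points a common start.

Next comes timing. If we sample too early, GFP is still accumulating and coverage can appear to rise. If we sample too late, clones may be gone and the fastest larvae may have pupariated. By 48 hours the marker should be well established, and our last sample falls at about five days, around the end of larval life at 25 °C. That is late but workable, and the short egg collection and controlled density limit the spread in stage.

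Having controlled the vials, we should consider what still varies within one. Sex is the most obvious thing, and we do not plan to record it. Our cross might carry hs-FLP on the X, which would make unequal induction conceivable, but we have no grounds in the plan for expecting a large effect.

Only experimental results on Minute mosaics supply the answer. Males have markedly lower loser coverage than females, enough for unsexed siblings to fall into two groups. The difference persists with an autosomal FLP and is absent in neutral clones, so FLP dosage is an unlikely explanation, and the real one is unsettled. This rests on limited work, but it is cheap to allow for. Among twelve unsexed larvae, getting eight males at one harvest and four at the next would be unremarkable. That would shift mean coverage by a third of the sex gap with no change in either sex.

We should therefore amend the sampling before running it. We will take six males and six females at every time point in every batch, and fit coverage against time with sex and batch in the model, allowing the slopes to differ by sex. Plotting the first batch by sex will show the gap and the remaining scatter.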